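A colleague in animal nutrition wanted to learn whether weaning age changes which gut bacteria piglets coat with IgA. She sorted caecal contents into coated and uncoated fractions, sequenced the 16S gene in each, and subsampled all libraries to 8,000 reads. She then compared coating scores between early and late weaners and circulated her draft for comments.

The draft needs one more variable. Unequal original depth between a piglet's two fractions can influence its scores despite subsampling, possibly because rare variants lost in denoising stay lost. Return to the raw totals and calculate rel_depth = log2(IgA+ reads / IgA− reads). How much this matters is poorly known, so plot scores against it within each weaning group. Refit each taxon as score ~ weaning + rel_depth + batch, allowing for litter, and show both versions. Distrust differences that disappear. If the groups hardly share any rel_depth values, regression cannot disentangle them.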